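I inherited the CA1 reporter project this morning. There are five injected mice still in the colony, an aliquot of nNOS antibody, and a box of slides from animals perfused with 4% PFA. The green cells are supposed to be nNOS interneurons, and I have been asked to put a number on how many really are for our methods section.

I should fix the next brains briefly in 1% PFA, with no 4% perfusion beforehand. Counting the old slides could lose me something like half the positives, probably through masked epitopes, and I can't trust shorter exposure alone to solve that. Support for the size of the effect is slim, so I'll stain some 4% tissue alongside. My number per animal will be the percentage of green somata containing nNOS, checked in thin planes because pyramidal cells will also light up. I'll write "at least," since some neurons show it only in their processes.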